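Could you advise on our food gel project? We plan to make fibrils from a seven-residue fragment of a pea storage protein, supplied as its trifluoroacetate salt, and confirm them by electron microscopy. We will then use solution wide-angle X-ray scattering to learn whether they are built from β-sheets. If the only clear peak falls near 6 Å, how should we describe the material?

Most people would look for the 4.8 Å strand reflection and, finding none, rule out β-sheets. Yet short semenogelin I fragments form β-sheet fibrils with your supposed pattern, so your pea peptide needs checking. Exchange trifluoroacetate, which obscures the amide I region, for chloride. Split one D₂O preparation for same-day infrared and scattering, with aggregates in both beams. Look for a strong, narrow band near 1620 cm⁻¹, or 1630–1635 cm⁻¹ for less extended sheets. With that band and fibrils present, report β-sheet fibrils even if the 4.8 Å reflection stays undetectable.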